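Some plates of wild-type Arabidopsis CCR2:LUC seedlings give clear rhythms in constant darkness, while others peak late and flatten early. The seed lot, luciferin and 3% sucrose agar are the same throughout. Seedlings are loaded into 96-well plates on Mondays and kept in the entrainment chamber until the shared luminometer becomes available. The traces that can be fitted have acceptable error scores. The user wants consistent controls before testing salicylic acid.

Check how many light/dark cycles each plate spent between loading and recording. Although more entrainment seems harmless, cycles in the wells can progressively increase damping, period scatter and failed fits. Expect about an hour of phase delay per cycle for the first three, by which point roughly a quarter of seedlings may give no fit.

1. Remove the wait, as this matters most. Entrain on the growth plates, load seedlings at about six days old toward the end of the light period, and begin recording at dusk that day.

2. Work backward from each luminometer booking to set sowing and transfer dates. Give all groups the same time in wells.

3. If dosing requires a longer stay, pilot solvent controls with zero to three cycles, matched for age at recording. Use the briefest stay that works and load spares. If a quarter fail, for example, load 32 to obtain about 24 fits.

4. Refit all plates by FFT nonlinear least squares over an identical window of three cycles or more. Read phase at the second circadian peak and express precision as the standard deviation of period.

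5. Put the failures back into the summary. Relative amplitude error (RAE) can look acceptable because the worst traces never receive a value. Report the percentage unfitted, assign each an RAE of 1, and calculate (sum of fitted RAEs + number of failures) / total seedlings. Larger values indicate poorer rhythms.

6. Plot these measures and damping against days in wells. If controls worsen, salicylic acid may appear to strengthen or advance rhythms partly by preventing that decline. Do not add it as a routine remedy, because it can shorten period and, at 1 mM, advance phase and cause chlorosis.

This advice rests on one laboratory's work, largely with one reporter, and confinement has not been clearly distinguished from age. Repeat the pilot for constant light, sucrose-free agar or larger vessels.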